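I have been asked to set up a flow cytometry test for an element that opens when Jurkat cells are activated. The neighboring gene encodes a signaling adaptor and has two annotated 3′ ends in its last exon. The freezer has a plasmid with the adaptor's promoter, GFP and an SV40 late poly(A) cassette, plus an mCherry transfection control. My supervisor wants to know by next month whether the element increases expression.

GFP brightness depends on transcripts being cleaved and polyadenylated as well as being started. Our cassette already processes almost all of them. If this element works by helping a weak poly(A) site, simply inserting it could give me overlapping histograms and a false negative. The most important choice is therefore what follows GFP.

I'll locate the adaptor's proximal site in 3′ end sequencing data. If the short isoform is below roughly 30% in most cell types, the site is probably weak.

I need four plasmids, all with the adaptor's promoter. A and B end in SV40, without and with the element. C and D end in the proximal site, again without and with it. For those two I'll remove the entire SV40 cassette and insert about 100 base pairs, keeping the upstream and downstream processing elements. The whole UTR would bring in stability effects.

After equimolar transfection, I'll normalize GFP to mCherry. B/A gives me transcription, and (D/B)/(C/A) gives me processing. I must also show D/C, the net output, since a dimmer B would inflate the processing figure by itself.

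Fluorescence can't prove cleavage. For that I'll transfect linearized plasmids, treat the RNA with DNase, make random-primed cDNA, and divide the qPCR signal beyond the poly(A) site by the signal inside GFP. This read-through should be lower in D than in C. An actinomycin D chase and 5′ RACE will tell me whether stability or the start site changed.

Last, I'll delete the genomic element and measure total mRNA and the long-to-total ratio, before and after activation. Isoforms might shift only in activated cells, with little change in total mRNA or protein.

Evidence for this mechanism is narrow, so I won't assume it applies. If only A and B are ready next month and they match, I'll report no detected transcriptional enhancement, with processing untested.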